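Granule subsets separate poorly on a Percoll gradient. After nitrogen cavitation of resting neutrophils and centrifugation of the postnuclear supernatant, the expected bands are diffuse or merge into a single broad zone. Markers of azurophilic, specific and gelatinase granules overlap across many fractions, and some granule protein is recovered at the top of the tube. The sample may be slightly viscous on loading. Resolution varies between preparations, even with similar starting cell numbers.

The likeliest cause is overly harsh cavitation, rupturing nuclei and some granules. Released DNA makes the sample viscous and traps granules together, while broken granules leave soluble protein at the top.

Start around 350 to 380 psi for five minutes on ice, in relaxation buffer at a fixed cell concentration and volume. Collect dropwise into EGTA, about 1.5 mM final, to limit aggregation. Check for intact nuclei under the microscope, and reduce pressure if they are damaged, accepting some unbroken cells. Spin at 400 to 500 g for 15 minutes and stay well clear of the pellet.

For a quick diagnosis, treat a viscous aliquot with DNase I and magnesium, adding calcium to overcome the EGTA. If it thins, DNA is responsible, although digestion won't repair broken granules.

Next, consider activation or proteolysis during preparation. Use fresh cells and endotoxin-free reagents, and add protease inhibitors before disruption. DFP is traditional but highly toxic, with AEBSF a safer option.

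If a nonviscous sample still separates badly, check the gradient. Use isotonic Percoll layers of 1.050, 1.090 and 1.120 g/mL, halve the load, and spin at 37,000 g for 30 minutes at 4°C with gentle deceleration. Assay myeloperoxidase, lactoferrin and gelatinase, expecting some overlap between the last two. If those needn't be separated, two layers of 1.050 and 1.120 are more forgiving.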